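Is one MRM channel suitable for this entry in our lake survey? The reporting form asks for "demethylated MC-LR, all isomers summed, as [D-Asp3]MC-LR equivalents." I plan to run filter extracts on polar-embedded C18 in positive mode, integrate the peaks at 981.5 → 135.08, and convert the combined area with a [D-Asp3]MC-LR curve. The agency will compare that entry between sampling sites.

Demethylated MC-LR isomers with an intact Adda terminus share both the 981.5 precursor and the 135.08 fragment. Those lacking an Adda backbone methyl overlap [D-Asp3]MC-LR on your column, inflating its apparent concentration when present. For a single-congener result, you would compare extracts with a standard for 553.3, 361.2 and 585.3 under the peak. Your form asks for a sum, however, and those variants belong in it. Counting them is no misassignment. Use the channel and curve as planned, and report summed isomers in the stated equivalents.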